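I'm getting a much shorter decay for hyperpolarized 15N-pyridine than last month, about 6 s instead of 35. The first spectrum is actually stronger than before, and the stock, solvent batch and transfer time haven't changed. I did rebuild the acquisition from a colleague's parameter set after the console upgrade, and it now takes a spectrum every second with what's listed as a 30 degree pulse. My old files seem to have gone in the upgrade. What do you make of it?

Your pulses are almost certainly using up the polarization. Each 30 degree pulse leaves 87% of it, and one every second turns a 35 s T1 into an apparent decay of 5.8 s, just what you see. The stronger first spectrum fits too, since your old method probably used a smaller angle.

Try 5 degrees every 2 to 3 s, which should give an apparent decay of about 33 s, with a first spectrum roughly a sixth as strong as now. If you need more signal, 10 degrees every 5 s gives about 32 s. Check that dummy scans are zero and that each spectrum is a single scan.

Since the console has changed, also measure the 15N 90 degree pulse on a concentrated labelled standard and scale from that, because your colleague's calibration may not apply.

You can correct existing runs using 1/T1 = 1/Tobs + ln(cos θ)/TR, where θ is the flip angle and TR the pulse spacing. At 30 degrees, though, a small angle error changes the answer enormously, so remeasure any T1 you plan to report.

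If the decay stays short with gentler pulses, pause pulsing for 20 s midway through a run. Little loss across the gap points to miscalibrated pulses, while continued rapid loss means real relaxation, and I'd then check pH and metal contamination.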